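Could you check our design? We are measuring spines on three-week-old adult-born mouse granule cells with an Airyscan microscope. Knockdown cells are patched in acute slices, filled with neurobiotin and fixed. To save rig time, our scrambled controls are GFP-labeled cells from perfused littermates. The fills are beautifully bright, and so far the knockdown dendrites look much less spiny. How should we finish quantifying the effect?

A quick comparison would blame the knockdown for a deficit that preparation alone could produce. Young granule cells patched, filled and fixed in slices can show little more than half the spine density of perfused cells, however bright they look. New spines may retract, and better optics could not recover those.

Add patched controls and perfused knockdown cells, matching cell age and dendritic layer. Divide knockdown density by control density within each preparation, then check whether the ratios agree. Never pool the densities. Evidence on the loss is limited, so measure yours from the two control groups.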